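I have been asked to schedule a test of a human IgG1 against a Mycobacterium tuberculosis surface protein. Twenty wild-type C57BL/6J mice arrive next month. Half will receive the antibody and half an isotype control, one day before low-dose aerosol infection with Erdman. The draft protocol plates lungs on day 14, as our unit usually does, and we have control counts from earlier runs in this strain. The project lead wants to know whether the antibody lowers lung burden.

Is there any reason to move the harvest? There would be if these mice had human Fcγ receptors in place of their own. Such animals can carry fewer lung bacteria than wild-type mice at two weeks without any treatment, catching up by about four weeks. That may leave little room to see protection, so for them I would harvest around day 21 and add a second dose on day 10.

But the order is for wild-type C57BL/6J, the strain in which our schedule already works. The antibody is human, but that does not bring in the problem, because the low early burden belongs to the mouse line. Day 14 stays.

That leaves group size. I will take the SD of log10 colony counts from our earlier controls and use 16 × (SD/difference)² mice per group for 80% power. If the SD is 0.35 and we want to detect half a log, that comes to eight, so ten would do. I will book the day 14 harvest and compare log10 lung counts as usual.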